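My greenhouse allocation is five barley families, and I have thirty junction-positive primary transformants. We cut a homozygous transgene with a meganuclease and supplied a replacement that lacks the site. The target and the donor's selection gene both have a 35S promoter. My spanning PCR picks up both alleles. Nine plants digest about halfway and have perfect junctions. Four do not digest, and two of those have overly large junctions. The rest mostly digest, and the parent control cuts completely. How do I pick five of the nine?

**Best answer:** Pick just one of the nine, and give the other places to all four resistant plants. Having lost both sites, they probably had the vigorous early cutting that produces heritable replacement. Keep the two with large junctions, since a real event can be homologous at one end and end-joined at the other.

Now align your primers to everything you transferred. That second 35S copy lets recombined donor supply a perfect junction from a random insertion. Add some end joining at the target, or chimerism, and you get a convincing heterozygote that transmits no replacement.

Self your five and genotype twelve offspring apiece. That gives a 97% chance of at least one replacement homozygote from a nonchimeric heterozygote, so sow extra if you suspect sectors. Keep junction-positive offspring that are negative for the original allele, confirm that their spanning product is entirely donor-derived, and check both ends by blot and long-range PCR.

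Treat this as a bet based on few events. Some resistant plants will just have two mutated alleles, which their offspring will reveal.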